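The cattle bacterium Mycoplasma bovirhinis often carries two versions of parC, a gene encoding an antibiotic target. Primers designed from the reference strain amplify only one. When a mutation associated with poor drug susceptibility lies in the other, the sequence comes back clean and the isolate looks more susceptible than it is.

Software can be equally selective. In diplonemids, single-celled organisms that stitch mitochondrial RNAs together from pieces, heavily edited stretches no longer resemble their DNA. An ordinary aligner finds no source for them, although it is there in the genome. Both tools work well on the familiar form and return nothing for its variant.

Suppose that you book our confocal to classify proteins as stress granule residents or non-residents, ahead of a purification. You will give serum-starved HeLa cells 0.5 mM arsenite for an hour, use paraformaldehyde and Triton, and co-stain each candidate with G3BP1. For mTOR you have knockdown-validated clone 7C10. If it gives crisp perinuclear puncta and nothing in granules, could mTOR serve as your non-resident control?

You too would be inferring absence from one selective tool. Your antibody corresponds to the primers or the aligner, lysosomal mTOR to the familiar sequence, and granule mTOR to the variant. After arsenite, 7C10 shows the lysosomal pool and misses the granule pool, perhaps because its epitope is inaccessible there. Knockdown only vouches for what is visible. You could therefore reject a good granule preparation as contaminated because it contains mTOR.

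An antibody has no mismatch setting to relax, so we recommend the equivalent of a second primer pair. Stain one coverslip with Santa Cruz sc-1549-R, which reveals granule mTOR, and G3BP1. Stain its twin with Cell Signaling 7C10 and LAMP1, keeping them apart because both mTOR antibodies are rabbit. Bring untreated cells and an mTOR knockdown too, since cross-reactivity isn't fully excluded. If the granule signal falls with knockdown, list mTOR as a resident and choose another control.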